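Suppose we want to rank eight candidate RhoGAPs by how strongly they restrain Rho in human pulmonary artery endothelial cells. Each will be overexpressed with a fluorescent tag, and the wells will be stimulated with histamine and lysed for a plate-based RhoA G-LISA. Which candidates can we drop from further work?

A well's signal sums active RhoA over all cells and compartments. Suppressing a small share therefore barely changes the total. In HUVECs, overexpressed DLC1 blocks thrombin-induced basal Rho activation while lysate pull-downs still show activation. Your candidates might behave similarly, so also measure one membrane in expressing cells.

Image the Rho sensor dT-2xrGBD, weakly expressed, by total internal reflection fluorescence during stimulation. Divide each footprint's signal by its prestimulus mean, and compare with empty-vector and GAP-dead controls. Retain any candidate that suppresses this rise, whatever its plate rank.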